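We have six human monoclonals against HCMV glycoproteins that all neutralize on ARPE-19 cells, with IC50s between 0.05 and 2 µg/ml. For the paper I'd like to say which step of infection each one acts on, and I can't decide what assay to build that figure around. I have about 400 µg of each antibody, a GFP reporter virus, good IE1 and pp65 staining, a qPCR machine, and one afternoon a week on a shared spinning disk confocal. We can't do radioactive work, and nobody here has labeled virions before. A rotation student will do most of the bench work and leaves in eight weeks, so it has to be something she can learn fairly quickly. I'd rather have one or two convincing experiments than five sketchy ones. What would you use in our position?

I'd build the figure around a pre- versus post-attachment neutralization assay, paired with qPCR of virus bound at both 4°C and 37°C. Neither needs labeled virions. Cold binding may mostly reflect tethering to heparan sulfate, so alone it can miss a block of firmer receptor binding.

For the first, either premix virus and antibody for an hour at 37°C and chill before binding, or bind virus to chilled ARPE-19 cells for 90 minutes at 4°C, wash, and then add antibody for an hour in the cold. Wash, warm and count IE1 nuclei at 24 hours. Run eight threefold dilutions from 50 µg/ml in triplicate, aiming for a few hundred positives per well. Antibodies that retain potency against bound virus can act after tethering.

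For qPCR, premix at about 20 times each IC50 and split. Bind half cold. Add half at 37°C for 20 minutes, replace with medium containing the same antibody, and harvest 100 minutes later. Wash both three times, lyse without trypsinizing and normalize viral genomes to a cellular gene. Include heparin at 100 µg/ml, irrelevant IgG and cell-free wells in both assays. Three runs of each should use under half your antibody at 50 µl per well.

Have the student spend week one checking that heparin blocks before attachment but much less afterwards, since cold binding can be inefficient and may need more virus.

Reduced cold binding indicates impaired initial attachment. A drop only at 37°C suggests impaired stable attachment, but could be degradation, so check earlier harvests. Normal binding at both supports "post-attachment", but not "fusion". If time remains, use the confocal to score nuclear pp65 about three hours after warming. Its absence despite normal binding at both temperatures places the block between attachment and tegument delivery.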